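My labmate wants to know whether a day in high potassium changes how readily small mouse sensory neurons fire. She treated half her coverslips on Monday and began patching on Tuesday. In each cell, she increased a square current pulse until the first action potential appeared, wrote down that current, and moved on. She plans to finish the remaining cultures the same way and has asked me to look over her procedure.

Square pulses are the usual first choice, but their abrupt onset can beat sodium channel inactivation, letting a weakened neuron fire once and look normal. She should also give every cell 1 s ramps from −60 mV, increasing the peak by 10 pA up to 1 nA. Ramps allow inactivation to develop, which probably explains their sensitivity. Her main comparisons should be the ramp current needed and the proportion responding. Cells firing only to pulses count as results, entered as exceeding 1 nA. She should also count spikes at up to four times the first effective pulse, where lost repetitive firing may emerge.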